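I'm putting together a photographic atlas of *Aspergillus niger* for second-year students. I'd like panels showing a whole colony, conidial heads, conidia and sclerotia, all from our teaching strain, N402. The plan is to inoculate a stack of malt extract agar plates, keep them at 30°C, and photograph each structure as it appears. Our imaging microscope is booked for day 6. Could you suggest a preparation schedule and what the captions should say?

The sclerotium panel needs its own plates. Six days on plain malt extract agar will give you colonies and conidia, but you would reach your booking without the sclerotia. With 1% Triton X-100 in that agar, N402 forms them on all sides of its colonies.

1. A week before plating, start a culture to supply conidia.
2. Prepare two lots of malt extract agar. Leave one plain, and make the other with 10 mL Triton X-100 per litre. Don't substitute spare minimal or complete medium, where experience at the bench is that the detergent fails.
3. On day 0, wash conidia from the seven-day culture with 0.9% NaCl containing 0.02% Tween 80. Filter, count and dilute to 250 conidia/mL.
4. Spread 100 µL on each 9 cm plate, giving about 25 conidia. Anything from about 25 to 100 is workable, but the low end leaves more room to frame single colonies. Inoculate several plates of each kind.
5. Incubate both sets at 30°C under consistent lighting.
6. On day 6, photograph ordinary colony form, conidial heads and conidia from the plain plates. Use a stereomicroscope to pick well-separated colonies on the Triton plates, then take an overview and a close-up of the sclerotia, each with a scale bar.
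7. Keep some Triton plates until day 14 and reserve a short second session, since induction varies between runs and formation can be delayed.

Give the strain, medium, temperature and age in every caption. Induced sclerotia can lack asci and ascospores, so don't present them as evidence of sexual reproduction. Place a plain colony next to a treated one so that students see the effect of the medium, and caption the latter "Triton-induced sclerotia of *A. niger* N402 on malt extract agar with 1% Triton X-100, six days at 30°C."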